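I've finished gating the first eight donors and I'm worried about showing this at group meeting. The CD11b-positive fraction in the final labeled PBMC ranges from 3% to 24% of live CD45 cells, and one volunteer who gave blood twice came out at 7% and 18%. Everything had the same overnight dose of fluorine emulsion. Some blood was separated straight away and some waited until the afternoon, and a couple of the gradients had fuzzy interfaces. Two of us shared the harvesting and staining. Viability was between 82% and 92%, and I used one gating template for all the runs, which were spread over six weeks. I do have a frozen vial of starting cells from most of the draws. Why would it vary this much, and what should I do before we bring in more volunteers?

Handling is probably adding a lot to real donor variation. Monocytes commonly make up 10 to 20% of PBMC, and your repeat donor suggests a processing effect, though one pair can't prove it.

- Delayed separation and fuzzy interfaces bring in granulocytes, which are also CD11b-positive and could explain the high values. Separate within two hours of the draw.
- Uneven recovery of adherent monocytes could explain the low values. Use low-attachment plastic and a shared harvest method with cold 2 mM EDTA.
- CD11b rises with activation, and staining can drift, so check the template against each run.

First plot the results by delay, interface quality, operator and date, and backgate for high side scatter granulocytes. Then stain the frozen starting cells in one batch for viability, CD45, CD11b, CD14, CD16 and CD66b, prioritizing the repeat donor. Similar starting monocyte fractions would implicate processing, but granulocytes survive freezing poorly, so their absence won't exclude contamination.

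Before recruiting, split two or three draws between immediate and delayed separation, with both of you harvesting each. Aim to agree within about three percentage points, and add granulocyte depletion if delays are unavoidable.

This is perfectly presentable at group meeting. Show every draw with its handling details, followed by that plan.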